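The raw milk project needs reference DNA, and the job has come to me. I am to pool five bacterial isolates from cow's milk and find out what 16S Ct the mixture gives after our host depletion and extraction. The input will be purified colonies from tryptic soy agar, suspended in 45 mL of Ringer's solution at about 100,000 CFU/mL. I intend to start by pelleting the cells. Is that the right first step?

Milk contains casein micelles, held together by calcium, that spin down alongside bacteria. EDTA disperses them, and for raw cow's milk going through host depletion, a large dose before centrifuging beats a quick, small one on the pellet by nearly two 16S cycles.

My cells, however, will go from agar into a salt solution. With no milk in the tube, I have no casein to deal with at any stage. I will centrifuge the suspension directly and take the pellet through our normal depletion, extraction and qPCR.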